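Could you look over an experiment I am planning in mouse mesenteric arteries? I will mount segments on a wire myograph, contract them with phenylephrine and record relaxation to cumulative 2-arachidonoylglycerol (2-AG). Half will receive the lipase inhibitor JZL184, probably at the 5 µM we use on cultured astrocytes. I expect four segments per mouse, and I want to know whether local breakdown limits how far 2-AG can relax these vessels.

Start with 300 nM JZL184 for 40 minutes. That is enough to enhance 2-AG relaxation in female rat mesenteric arteries with cyclooxygenase and nitric oxide synthase blocked. Higher concentrations may relax those vessels by themselves, although the threshold and size of that effect are unsettled. At 5 µM, you could mistake lost tone for potentiation, or have too little contraction left to measure.

Since you are changing species, spend your first few pairs of segments on a control. Contract both with phenylephrine, give one inhibitor alone and the other matched vehicle, and follow tension for the incubation plus the duration of a full curve.

If the treated segments lose more tone, lower the concentration and repeat. Once they hold as well as vehicle segments, use that concentration on fresh pairs. Incubate for 40 minutes, add 2-AG cumulatively from 1 nM to 10 µM, and include anandamide curves to test specificity. Then compare the areas under the inhibitor and vehicle curves.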